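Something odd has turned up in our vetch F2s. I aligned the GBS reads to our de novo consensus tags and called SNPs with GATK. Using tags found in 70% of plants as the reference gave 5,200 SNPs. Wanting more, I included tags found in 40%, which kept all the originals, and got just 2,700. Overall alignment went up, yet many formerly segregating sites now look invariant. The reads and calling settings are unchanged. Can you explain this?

Most likely, the 40% set added the alternative alleles of existing tags as separate references. In an F2, each allele occurs in about 75% of plants, so with some dropout, a 70% cutoff often keeps just one.

With both present, reads map to their own allele and each tag looks invariant, even as alignment improves. Ambiguous reads also get low mapping quality, and GATK discards them.

Check where the alternative reads from a few lost SNPs now align. Finding them on a newly added, near-identical tag confirms it.

Cluster the 40% tags at 98% identity with CD-HIT-EST or all-against-all blastn, keep one per cluster, then realign and recall. If allelic pairs remain, as they can with short tags or divergent parents, step down towards 95%. Check for 1:2:1 segregation, since excess heterozygotes flag merged paralogs. Collapse the 70% set too, as it may also hold allelic duplicates, and keep whichever reference gives more good SNPs.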